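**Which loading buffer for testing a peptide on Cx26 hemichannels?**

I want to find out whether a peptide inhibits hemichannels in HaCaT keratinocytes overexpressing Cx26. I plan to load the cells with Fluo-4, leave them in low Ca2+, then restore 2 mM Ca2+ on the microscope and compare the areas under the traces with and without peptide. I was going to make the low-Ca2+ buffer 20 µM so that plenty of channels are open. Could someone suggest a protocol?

**Best answer**

Make that buffer 60 µM. When your cells start there, add-back gives a cytosolic Ca2+ spike within 20 seconds, followed by a broad wave that peaks at 2–3 minutes. Starting at 20 µM abolishes the wave. Low Ca2+ does open hemichannels, but your readout is an area, and much of that area comes from the wave. Without it, even untreated cells look fairly inactive, and a working peptide has little signal left to reduce.

Run the assay like this:

1. Prepare matched, indicator-loaded cultures for vehicle, peptide and a validated hemichannel blocker, with replicates of each.
2. Equilibrate each culture in 60 µM Ca2+ for 15 minutes at room temperature.
3. Record a baseline with 1 mL of solution in the dish.
4. Add 2 µL of 1 M CaCl2 beside the imaged field to reach 2 mM. The wave needs a final concentration above about 0.5 mM.
5. Record for ten minutes, and check that the vehicle cultures show both the spike and the wave.
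6. Subtract the baseline and integrate every trace over the same interval. If a treatment drives traces below baseline, the area is unusable for that treatment.
7. Confirm a clear gap between the vehicle and blocker areas, then see where the peptide falls relative to them.

Nobody knows why the wave is lost. It might be release from internal stores that drain at 20 µM, or it might be continued hemichannel entry that fades as prolonged opening depolarizes the cells. You don't need to settle that, because starting at 60 µM preserves it in either case.

If you later move to another cell line, compare both starting levels with and without blocker, and accept 20 µM only if the wave survives and the gap is clear and no smaller. For this peptide experiment, start every dish at 60 µM.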